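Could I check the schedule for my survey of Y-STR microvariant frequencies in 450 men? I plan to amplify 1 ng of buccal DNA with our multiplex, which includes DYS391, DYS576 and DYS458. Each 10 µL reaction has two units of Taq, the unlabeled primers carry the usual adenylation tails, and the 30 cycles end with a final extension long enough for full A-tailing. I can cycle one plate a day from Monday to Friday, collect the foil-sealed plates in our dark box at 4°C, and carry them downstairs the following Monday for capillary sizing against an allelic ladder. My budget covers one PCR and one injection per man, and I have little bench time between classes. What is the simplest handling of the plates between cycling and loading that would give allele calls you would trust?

The obvious plan is to leave the plates sealed, cold and dark, then load them together. Monday's products would wait seven days and Friday's three, so I need to ask what could change meanwhile.

DNA and its dyes should tolerate that week. Foil limits evaporation, and the box excludes light. Incomplete adenylation could confuse one-base calls, but your primer tails and final extension address that. The ladder and an internal size standard handle migration differences.

But do the products stay as they were when cycling ended? Each well still holds dNTPs, magnesium and two units of Taq, a generous amount for 10 µL. Refrigeration slows the enzyme without inactivating it. Over several days, it could add another untemplated base to some already adenylated products. The tails promote the first addition, but nothing you describe prevents a second.

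That would give a shoulder or peak one base too long, possibly varying by locus and plate age. Routine typing might tolerate it, but you are counting microvariants, and it could mimic a .1 allele or blur a real DYS458 .2. The ladder would not share that storage history, and reinjecting an altered product would not fix it, even if you could afford to.

Could I remove the wait? Daily runs would, but they cost time you lack. Cleanup adds work and sample loss, while adding EDTA means opening every well. Freezing should effectively halt the enzyme, takes no longer than refrigerating, and one thaw should do little harm to short labeled amplicons.

So I would move each sealed plate, protected from light, to a non-frost-free −20°C freezer as soon as cycling ends, without an overnight cycler hold. On loading day, thaw once, spin down, and set up in formamide with size standard just before the run. I cannot say that refrigeration would definitely produce extra peaks in your multiplex, but I am confident that freezing will preserve comparable calls across all five plates.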